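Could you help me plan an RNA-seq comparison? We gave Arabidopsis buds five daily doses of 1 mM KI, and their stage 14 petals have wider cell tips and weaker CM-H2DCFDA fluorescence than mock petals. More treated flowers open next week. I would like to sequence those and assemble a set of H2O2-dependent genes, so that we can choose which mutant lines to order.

The usual approach labels every KI-responsive gene H2O2-dependent, but repeated KI can also raise petal superoxide, so you could order mutants for the wrong signal. Before sequencing, stain sibling petals with CM-H2DCFDA or dihydroethidium, the superoxide indicator. Fix the dihydroethidium gain on KI petals, which should be brighter. Calculate background-subtracted KI/mock ratios, expecting below one for CM-H2DCFDA and above one for dihydroethidium. Findings differ among labs, so confirm this in the batch you sequence. If both shift, call the genes KI-responsive and keep both species as candidate causes.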